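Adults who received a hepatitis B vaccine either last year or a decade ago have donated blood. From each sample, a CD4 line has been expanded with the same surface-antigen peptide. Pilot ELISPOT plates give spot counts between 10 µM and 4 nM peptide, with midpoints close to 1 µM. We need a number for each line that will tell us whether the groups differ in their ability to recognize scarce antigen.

Each spot comes from one secreting cell, and those cells belong to many clones. The count is therefore a sum of dose responses. For two populations with unit slopes, the expected count at concentration C is

S = B + M × [f × C/(C + K1) + (1 − f) × C/(C + K2)].

Here B is background, M is the maximal specific count, and f is the fraction with the sensitive midpoint K1. The rest have midpoint K2.

Near the overall midpoint, a small sensitive population is already saturated. Setting the bracket to one half gives EC50 ≈ K2 × (1 − 2f). Suppose f = 0.08, K1 = 0.5 nM and K2 = 1 µM. The minority moves EC50 only to 0.84 µM, a change easily lost in noise.

Now set the bracket to 0.04. This takes about 40 nM without the minority and about 0.5 nM with it. The information lies in the tail, below the pilot's range, and the procedure follows from that.

1. Test lines at equal expansion, confirming similar specific-cell frequencies.
2. Cover 10 µM to 10 pM with few plateau doses, going lower if pilots stay positive.
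3. Start with 30,000 cells per well in duplicate, plus several peptide-free wells, aiming to detect a few percent of M.
4. Define the endpoint beforehand as the lowest dose where S ≥ 2B, with about five excess spots and the preceding doses positive.
5. Apply a Mann–Whitney test, tying lines positive at the floor. Give EC50 secondarily and inspect the raw curves.

Finally, the bracket is proportional to C at very low doses, so the dose where S reaches 2B scales as B/M. Doubling M thus halves the endpoint with avidity unchanged. Verify that B is comparable and that the tail remains in plots of (S − B)/M.

This algebra shows what can happen, but experimental support is sparse. Retitrate several lines to see whether their tails reproduce.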